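A bundle of nerve fibres leaves the mouse cerebellum and passes through the parabrachial nucleus. Tracer injected into the cerebellar nuclei probably seeps along it, because parabrachial neurons can become labelled directly, adding their connections to the cerebellar map.

Now consider puromycin, which tags newly made proteins. Give it briefly to neuronal cell bodies alone, and signal can appear in distant axons, possibly by rapid transport, mimicking local synthesis. In both cases, apparent separation gives false confidence about a signal's origin.

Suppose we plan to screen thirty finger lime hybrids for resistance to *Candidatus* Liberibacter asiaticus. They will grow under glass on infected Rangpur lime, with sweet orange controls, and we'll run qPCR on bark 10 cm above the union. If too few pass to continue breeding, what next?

Again we're measuring along an open route from a rich source, where arrivals can pass for local products. The rootstock stands in for the cell body and the scion for the axon: bacteria probably flow upward, exaggerating susceptibility.

You might sample higher, or count only strong signals. But in some Australian lime hybrids, stems can be positive at the tip, occasionally rivalling sweet orange, with negative leaves and no transmission. So reopen every rejection based on stems alone. Test midribs and flush repeatedly. Graft apical budwood onto healthy sweet orange and follow it for two years. Then cut back to 5 cm above the union and test the 30-day regrowth. Keep whatever stays negative in all three while controls become positive.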